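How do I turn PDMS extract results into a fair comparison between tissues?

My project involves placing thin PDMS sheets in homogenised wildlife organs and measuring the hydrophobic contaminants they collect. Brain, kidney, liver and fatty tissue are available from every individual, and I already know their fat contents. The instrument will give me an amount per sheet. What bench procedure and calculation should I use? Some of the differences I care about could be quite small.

The essential thing is to find out how much weight each individual sheet puts on. PDMS picks up a little lipid, and contaminants are typically some twenty times more concentrated in that lipid than in the polymer. A 1% gain therefore raises your result by over 20%.

You cannot work out the gain from your fat data. Brain has more lipid than kidney, yet tends to give about half the gain, roughly 0.3% against 0.6%. Membrane lipids may enter silicone less easily than storage fats, but that idea is untested. Nor will one value serve for everything, because organs can be a factor of two or more apart.

1. Start with solvent-cleaned, dry sheets in at least two thicknesses between 125 and 350 µm. Weigh them on a microbalance, as you may be looking for 0.3 mg on a 100 mg piece.
2. Provide enough tissue to stay below 5% contaminant depletion, and set up replicate sheets and procedural blanks.
3. Incubate at 4 °C. Allow two to three days without mixing for oily tissue such as blubber. For lean organs, allow seven to nine days and shift the sheets to fresh spots eight to ten times daily.
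4. Wipe them, give them a short water rinse, dry them and weigh them again before extracting. For each one, f = weight gained / starting weight.
5. Calculate the polymer concentration as blank-corrected amount / [starting weight × (1 + Kf)]. K is your compound's lipid/PDMS partition coefficient, with 23 as a crude default. Multiply the result by K if you want the equilibrium concentration in lipid.
6. Verify that thick and thin sheets now agree, and judge weighing error from the blanks and replicates, particularly for brain.
7. Compare organs within individuals, with the adjustment and without it.

A kidney-to-brain ratio will typically move by only about 7%, but that could matter for your small differences. Treat my typical gains as tentative, since they reflect sparse marine mammal data. Your species, polymer or temperature may give others.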